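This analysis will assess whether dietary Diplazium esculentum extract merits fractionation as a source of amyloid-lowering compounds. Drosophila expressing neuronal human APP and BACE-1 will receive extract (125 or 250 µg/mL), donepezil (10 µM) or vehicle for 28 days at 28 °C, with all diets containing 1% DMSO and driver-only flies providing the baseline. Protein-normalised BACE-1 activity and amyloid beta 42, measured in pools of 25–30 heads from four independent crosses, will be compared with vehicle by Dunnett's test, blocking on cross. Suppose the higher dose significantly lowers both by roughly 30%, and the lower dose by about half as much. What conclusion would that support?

Each extract group will be read against vehicle-fed flies of the same genotype. Blocking on cross accounts for differences between batches of progeny, Dunnett's test allows for the multiple comparisons, and protein normalisation corrects for the amount of head material. The driver-only flies show how much of each signal is background.

Four weeks on 1% DMSO could have some effect on the flies, but every diet contains the same amount, so any shift it causes is also present in the vehicle group. To produce this result, the solvent would have to act more strongly as the extract dose rose, despite its own concentration staying fixed. Nothing here suggests such an interaction, and masking is not at issue when a reduction has been detected. The difference can therefore be attributed to the extract.

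The pattern is also coherent. BACE-1 makes the first cut in producing amyloid beta from APP, so the two measures would be expected to fall together, although this does not establish direct enzyme inhibition. Reductions of roughly 15% and 30% across a doubling of dose are consistent with a graded response, even if the smaller one misses significance. Donepezil is primarily a cholinesterase inhibitor, so the interpretation does not depend on its lowering either measure.

The result would support the conclusion that the extract lowers BACE-1 activity and amyloid beta 42 in this model and merits fractionation, with 250 µg/mL as the reference dose.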